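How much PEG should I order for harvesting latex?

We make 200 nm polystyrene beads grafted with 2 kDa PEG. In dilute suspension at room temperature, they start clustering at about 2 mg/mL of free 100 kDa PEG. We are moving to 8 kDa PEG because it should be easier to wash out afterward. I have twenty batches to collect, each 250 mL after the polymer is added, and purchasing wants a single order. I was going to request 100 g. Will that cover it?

Probably not. Budget about 1 kg. Your 100 g spread over 5 L gives 20 mg/mL, and the beads will probably need 80–100 mg/mL just to start flocculating.

The usual depletion estimates mislead here. Hard-sphere theory suggests 1.5 times your old dose, and scaling by overlap concentration suggests seven times. For beads like yours, expect 40–50 times. One untested explanation is that small coils enter the grafted layer, which also masks their short-ranged attraction.

Settle the dose on a small scale before ordering.

1. Multiply 2 mg/mL by 40–50. This is already a mass ratio, so make no further molecular-weight correction.
2. Prepare a 300 mg/mL stock. A 200 mg/mL stock mixed 1:1 would barely reach onset.
3. Test final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL at the bead concentration of your real batches, since that affects onset too. Stay near 20 °C, because heating can change how PEG interacts with the beads.
4. Look for rapid bulk separation and sediment. The slowly developing strings and branched clusters typical of long PEG are not the endpoint here.
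5. Refine around the first positive tube, or go higher if all remain dispersed.
6. Dilute some flocs below onset and check that they redisperse, as depletion flocs should.
7. Multiply the chosen working concentration by your total volume.

If you end up working at 125 mg/mL, 5 L takes 625 g. At 150 mg/mL it takes 750 g, so 1 kg leaves some spare for testing and losses. Allow for washing out that much polymer as well.

The multiplier rests on thin evidence from one particle type, so let your own tubes decide the final order.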